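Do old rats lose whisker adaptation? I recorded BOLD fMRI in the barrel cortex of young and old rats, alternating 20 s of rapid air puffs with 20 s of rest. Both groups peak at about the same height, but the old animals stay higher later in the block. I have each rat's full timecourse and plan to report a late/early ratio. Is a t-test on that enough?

**Best answer:** No, you also need the signal after the puffs stop. Every puff evokes a rise and then an undershoot, which subtracts from later responses. The first peak mostly escapes this, while the plateau bears the accumulated cost. Old rats with weaker undershoots would stay higher even with identical adaptation, and your ratio would preserve that difference.

Convert to percent change from the 4 s before onset, checking that the signal has recovered there. For each rat, average the transient, sustained and post-block offset periods. Human starting values are 4–6, 12–20 and 26–30 s after onset. Rodent responses tend to be faster, so adjust these on the curve pooled across ages.

Compare ages on all three and on sustained minus transient. If offsets may differ, repeat the sustained comparison in offset-matched rats, supplemented by `sustained ~ age_group + transient + offset`.

A shallower dip in old rats could explain their plateau. Altered adaptation becomes more credible if the gap persists with comparable transients and offsets, judged by confidence intervals. Be aware that adjustment can also remove real effects sharing a cause with the undershoot.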